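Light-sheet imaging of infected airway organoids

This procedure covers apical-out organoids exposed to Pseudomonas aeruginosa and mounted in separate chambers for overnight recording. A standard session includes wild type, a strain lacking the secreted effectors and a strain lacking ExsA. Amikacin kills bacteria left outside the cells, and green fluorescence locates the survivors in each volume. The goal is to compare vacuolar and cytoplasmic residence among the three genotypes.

1. Label wild type and the effectorless strain with GFP controlled by a type III secretion promoter. Although one arabinose-inducible label throughout seems better controlled, its induction can impair secretion and spread, shifting wild type toward the vacuolar pattern of the ExsA-deficient strain.

2. Reserve inducible GFP for the strain without ExsA, since it cannot drive the secretion reporter.

3. Add propidium iodide and 200 µg/mL amikacin at 3 hours. Supply 1% L-arabinose to the ExsA-deficient chamber 30 to 45 minutes afterward, so that protected survivors make the GFP.

4. Record hourly volumes over hours 4 to 20, scoring position in invaded, dye-excluding cells. Dead hosts are unreliable for localization, and intensities from different promoters cannot be compared.

5. Mark reporter data as representing secretion-system-expressing bacteria. Others remain unlit, so a complete vacuolar count requires inside/outside antibody staining of fixed companion samples.

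6. Before any new series, compare wild-type spread using both labels. The bias has been characterized for only one strain background and plasmid, and its magnitude in organoids must be measured.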